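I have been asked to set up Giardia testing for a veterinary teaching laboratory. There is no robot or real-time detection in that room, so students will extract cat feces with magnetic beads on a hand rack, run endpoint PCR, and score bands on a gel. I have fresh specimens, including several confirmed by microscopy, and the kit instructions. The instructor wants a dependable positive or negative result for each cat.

Moving the magnet by hand won't stop fecal inhibitors from following the DNA. On a gel, a few lost cycles can simply erase a band, so I want cleanup before lysis. I hesitate to wash away template, but DNA is poorly soluble in chloroform:methanol, whereas lipids dissolve.

I'll work in the hood with resistant tubes, giving 100 mg of homogenized feces 1 mL of the 2:1 (v/v) mixture. After 30 seconds of vigorous mixing and 10 of vortexing, I'll spin for 5 minutes at 2,000 rpm. Both liquids go to halogenated waste. All solids, interface included, dry at 40°C for at least 10 minutes, until solvent-free, and then enter the kit.

The evidence comes from one automated platform, so I'll check washed and unwashed pairs on a borrowed qPCR machine. I'll adopt the wash if spiked foreign DNA lags less behind same-run water controls and my confirmed positives appear no later. Students will still include a spike, and a weak control band will mean diluting and repeating.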